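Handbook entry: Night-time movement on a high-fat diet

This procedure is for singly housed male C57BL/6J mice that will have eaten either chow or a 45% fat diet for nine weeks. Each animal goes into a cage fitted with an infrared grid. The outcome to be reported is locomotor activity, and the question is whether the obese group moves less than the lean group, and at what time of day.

Pauses in beam breaks miss the extra sleep of diet-induced obese mice when they are scored as sleep. Here the outcome is movement, for which raw counts work well.

1. Acclimate the mice to single housing for a week, so that counts reflect settled behavior.
2. Record three days in 10-second bins, to cover repeated daily cycles.
3. Sum counts per two hours, per light and dark phase, and per 24 hours, because obese mice show their lower activity in the dark.
4. Compare the diets on these totals and report them as locomotor activity.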